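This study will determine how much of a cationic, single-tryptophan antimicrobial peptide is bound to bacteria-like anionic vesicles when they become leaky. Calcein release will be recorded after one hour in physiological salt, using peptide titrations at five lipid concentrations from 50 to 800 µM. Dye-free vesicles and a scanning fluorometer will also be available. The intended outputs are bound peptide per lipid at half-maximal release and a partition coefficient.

A tryptophan whose emission shifts on membrane binding gives a spectrum that can be resolved into free and bound contributions. We will confirm that shift and take this decomposition as our starting method.

Release data alone will not suffice. With L18W-PGLa on POPE:POPG vesicles, they yield coefficients as much as eight times the spectral ones, a difference that identifies neither as correct. We will look for a similar disagreement here before collecting the full series.

Dye-free samples will equilibrate for one hour and be excited at 280 nm with stirring. After subtracting vesicle blanks, we will fit a known concentration of peptide in buffer with one log-normal band, expected near 355 nm. Each vesicle sample will receive a two-band fit. The free band will keep the reference position and width, while its amplitude and every parameter of the bound band, expected near 330 nm, will vary.

Free peptide F will equal the reference concentration multiplied by the sample-to-reference ratio of free-band amplitudes. For total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L, and the coefficient is K = xW/F, with water concentration W = 55.3 M. Separately, doses giving half-maximal release will be fitted to P = x(L + W/K). Both coefficients will be labeled apparent.

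The decisive comparison will use three identical peptide and lipid compositions. We will remove vesicles by ultrafiltration and assay the free peptide, matching buffer, temperature and incubation time. A lipid-free control will measure recovery.

Spectra will then cover the peptide and lipid concentrations of all release incubations, before any dilution. One composition is inadequate, since the spectral coefficient of L18W-PGLa both rises and falls with either concentration.

We will report spectral values by composition where filtration supports them, and adopt the filtration values wherever the two conflict.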